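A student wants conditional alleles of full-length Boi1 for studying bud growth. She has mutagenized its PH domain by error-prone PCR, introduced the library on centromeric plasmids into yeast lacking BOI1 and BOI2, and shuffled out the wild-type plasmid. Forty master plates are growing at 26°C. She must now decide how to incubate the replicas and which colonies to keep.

Consider what produces a colony. In a simple model, growth requires enough membrane-bound protein, and the bound fraction is

f(T) = L(T) / [L(T) + K(T)],

where L is available PI(4,5)P2 and K is the dissociation constant at temperature T.

If warming raised only K, binding would decline steadily and the hottest plate would reveal every conditional mutant. But heat also raises L. Since f depends on K/L, binding is poorest wherever that ratio peaks. If K climbs first and L catches up, cells can grow at 26°C, fail at 35°C, and grow at 37°C. Two passing endpoints therefore cannot establish growth between them.

It follows that she should replicate every master to 26, 35, and 37°C from the start, because discarded colonies never reach a retest. After two days, she keeps those growing at 26°C but failing on either warm plate. She then spots them beside wild type at verified temperatures of 26, 30, 35, and 37°C, repeats any reversal, and adopts each allele's worst temperature.

The lipid explanation is unproven and rests on few alleles. Rescue by overexpressing the lipid kinase Mss4, compared with empty vector, would support it.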